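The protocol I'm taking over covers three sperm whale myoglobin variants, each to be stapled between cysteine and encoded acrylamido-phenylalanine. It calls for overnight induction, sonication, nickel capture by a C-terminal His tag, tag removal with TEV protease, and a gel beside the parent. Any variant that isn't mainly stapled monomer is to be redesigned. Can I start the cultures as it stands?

Reading it through, I notice how much happens between making a reactive protein and looking at it. Covalent products keep a record of earlier conditions. If some stage of a preparation encourages the wrong bonds, ending that stage won't break them, and the final sample gives little hint of when they formed.

The stage that concerns me is the time spent tagged and on nickel. With this electrophile, myoglobin prepared that way gives variable amounts of dimers and oligomers even when the site is good. It might be attack by the tag's histidines, or crowding on the resin; the cause isn't known. In either case the protease could arrive after the damage. I'd see a ladder of bands, blame the geometry, and redesign something that was fine.

So the cultures must wait until the protein is encoded without a tag. A TAA stop before the TEV site will do it. I'll lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, load SP Sepharose, and elute with a gradient to 500 mM NaCl. Having lost the tag's selection for full-length chains, I must check the fractions for amber truncation. Then I'll concentrate, incubate overnight near pH 8.5 to help open staples close, and run the deciding gel the next morning.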